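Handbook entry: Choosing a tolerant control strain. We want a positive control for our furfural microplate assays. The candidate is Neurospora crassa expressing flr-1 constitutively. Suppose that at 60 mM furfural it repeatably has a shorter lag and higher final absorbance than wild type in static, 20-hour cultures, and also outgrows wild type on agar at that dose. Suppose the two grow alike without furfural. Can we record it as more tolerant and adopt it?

Curves like these arise as conidia germinate and build biomass in the wells, so a strain that copes better with furfural can start sooner and finish denser. Such curves mislead when a normal result is used to discard a mutant, since a strain that is sensitive on agar can look like wild type in liquid. Here the wells show an advantage, and agar agrees.

1. Read the curves at face value. Microplates can detect increased furfural tolerance in this fungus, and no strain is being dismissed on a negative result.
2. Record lag and final absorbance against blanks containing the same furfural concentration. This keeps background absorbance out of the comparison and documents both advantages.
3. File the untreated results beside them. Equal growth without furfural shows that the candidate is not simply a faster grower.
4. Note the dose and culture conditions, so that later users can reproduce the control's behavior.
5. Enter the strain as more tolerant than wild type at 60 mM, and adopt it as the microplate positive control.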